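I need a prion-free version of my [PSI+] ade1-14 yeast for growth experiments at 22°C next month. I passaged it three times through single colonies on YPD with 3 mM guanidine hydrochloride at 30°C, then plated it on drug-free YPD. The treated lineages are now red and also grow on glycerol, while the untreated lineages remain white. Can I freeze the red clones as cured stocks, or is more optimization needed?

Yes, you can freeze them. The customary 3 mM needs rechecking when yeast grow on the drug in the cold, since at about 22°C it can prevent even wild type from forming colonies. Your cells met guanidine at 30°C, where that dose is well tolerated, and later drug-free growth at 22°C does not raise the problem. Red color without drug, beside white untreated controls, is the usual sign of [PSI+] loss. Restreak a few independent clones to confirm stable color, bank them with the parent, and start your experiments.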